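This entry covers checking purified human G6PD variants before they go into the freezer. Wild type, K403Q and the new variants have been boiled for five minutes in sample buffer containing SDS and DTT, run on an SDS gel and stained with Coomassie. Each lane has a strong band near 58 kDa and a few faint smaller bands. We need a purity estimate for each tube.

These samples were boiled with SDS and reductant, which dismantles dimers. Excess slow dimer can signal defective G6PD in unboiled samples loaded without either additive, although labs report mixed results and that reading needs an activity check. Here, ordinary densitometry applies.

1. Subtract background from every band, so that residual stain is not counted as protein.
2. Divide the 58 kDa intensity by the lane total, because all full-length enzyme runs there.
3. Record that fraction as approximate purity, since the smaller bands are probably contaminants or fragments.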